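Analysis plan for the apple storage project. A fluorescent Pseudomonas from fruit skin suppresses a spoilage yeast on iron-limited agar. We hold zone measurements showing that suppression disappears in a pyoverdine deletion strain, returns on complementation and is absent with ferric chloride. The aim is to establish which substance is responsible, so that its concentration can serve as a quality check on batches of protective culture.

The primary comparison will be between the culture's zone and the zone from HPLC-pure pyoverdine at the concentration that culture produces. We will include lower and higher doses, iron-saturated pyoverdine and solvent, all against the original yeast on the original agar.

Existing measurements will count only as evidence that the gene and low iron are required. A second product tied to the pathway would vanish and return under the same treatments, and a pyoverdine check might then pass useless batches.

The secondary analysis will compare pyoverdine yield with activity after growth in glucose minimal and casamino acids media. Extracts will share one assay agar to hold yeast sensitivity constant. High yield without activity will count against pyoverdine being sufficient.

Cells and supernatant from parent and mutant will also be extracted with ethyl acetate, retaining the aqueous phase, which contains pyoverdine. We will assay every reversed-phase fraction, including a final hold at 100% acetonitrile.

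Pyoverdine will be accepted only if realistic doses reproduce suppression and activity purifies with it. Otherwise, we will not credit it with the zone.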